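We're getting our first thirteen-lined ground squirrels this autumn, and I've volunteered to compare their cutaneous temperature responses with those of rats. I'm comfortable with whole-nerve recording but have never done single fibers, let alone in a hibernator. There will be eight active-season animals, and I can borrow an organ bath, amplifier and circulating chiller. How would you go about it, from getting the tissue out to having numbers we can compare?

I'd use the saphenous skin-nerve preparation, learning on rats until you reliably get single units. After euthanasia, remove shaved hindlimb skin with the nerve and pin it dermis up in oxygenated synthetic interstitial fluid at 32°C. Tease filaments under oil in an adjoining chamber.

Search mechanically and electrically, since squirrel TRPM8 is poorly cold-sensitive and a cold search would bias your responder proportions. Measure conduction velocity, ring each field, and cool to 5°C over a minute with a thermocouple on the skin. Allow five minutes' recovery, then heat to 48°C.

Aim for five to ten units per animal, alternating species. Compare responder proportions, thresholds and firing per 2°C bin, with animal as a random effect. Keep the second leg in chilled, oxygenated buffer, and fall back on multiunit bundles if teasing fails.

Samples this size can miss rare, strong cold responders, so before calling them absent, run a separate search in both species, passing ice just above skin held at 33 to 35°C.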